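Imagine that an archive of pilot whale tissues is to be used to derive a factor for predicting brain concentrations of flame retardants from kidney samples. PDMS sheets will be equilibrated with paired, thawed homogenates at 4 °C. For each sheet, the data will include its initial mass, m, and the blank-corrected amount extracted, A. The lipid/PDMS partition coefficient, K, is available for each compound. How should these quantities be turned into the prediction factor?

Reweigh each wiped, rinsed and dried sheet to obtain its fractional gain, f. Tissue fat content cannot substitute, because brain gives about half the gain of the leaner kidney.

At concentration C, the polymer holds Cm. Equilibrated lipid of mass fm holds another KCfm. Summing gives A = Cm(1 + Kf), so C = A / [m(1 + Kf)].

Individual gains may improve on averages, so try them first. Confirm with triplicates and blanks per organ that gains exceed weighing noise and match blank-subtracted extractable lipid. Then take corrected brain C over corrected kidney C as the factor.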